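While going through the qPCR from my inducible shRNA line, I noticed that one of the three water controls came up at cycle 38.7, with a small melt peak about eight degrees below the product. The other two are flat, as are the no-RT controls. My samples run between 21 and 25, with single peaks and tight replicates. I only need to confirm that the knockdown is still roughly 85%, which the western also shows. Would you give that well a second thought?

No, I would go ahead with the analysis. A signal at cycle 38.7 in one water well, melting eight degrees below your product, is almost certainly primer dimer. Even if it were template, it is nearly 14 cycles behind your latest sample, which is roughly 10,000-fold less and cannot affect an 85% knockdown.

Note the well in your records and calculate the knockdown as usual. I would only revisit it if water controls in later runs came up consistently earlier or melted at the product's temperature, in which case fresh water and primer aliquots are the first step.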